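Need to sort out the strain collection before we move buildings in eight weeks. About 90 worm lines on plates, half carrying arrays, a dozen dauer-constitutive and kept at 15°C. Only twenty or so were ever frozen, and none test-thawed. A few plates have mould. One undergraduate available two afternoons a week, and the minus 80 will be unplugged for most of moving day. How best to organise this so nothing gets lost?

Freeze everything in the next four weeks, test-thaw it all, and carry live plates as a backup. Book space now in a minus 80 or nitrogen tank that isn't moving.

This week, make an inventory, test the twenty old stocks and clean mouldy lines by serial transfer or bleaching. Start the dauer-constitutive strains first, since they grow slowly at 15°C, followed by anything you can't reorder from the CGC.

Freeze about thirty lines weekly in weeks two to four. Wash freshly starved, L1-rich plates into S buffer, add an equal volume of 30% glycerol in S buffer, and cool five vials per line in a foam box at minus 80. Grow array lines from plenty of marker-positive parents, and catch dauer strains as L1s, because dauers freeze poorly.

Thaw one vial a week later, passing it only if survivors breed with the right marker or phenotype. Give the undergraduate labelling, chunking and thawing, and keep weeks six and seven for repeats.

Send two vials per line to the host freezer beforehand. Move the rest buried in dry ice, leaving them there until your freezer is back at temperature, so order three days' supply. Carry fresh, sealed plates yourself, with the dauer strains in a 15°C box, and keep them going until a post-move thaw succeeds.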